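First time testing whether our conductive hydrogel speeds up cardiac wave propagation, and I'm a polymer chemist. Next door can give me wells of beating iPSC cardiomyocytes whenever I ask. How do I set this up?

Grow cardiomyocyte sheets on your gel and on a non-conductive version of similar stiffness, pace them from one edge, and film the wave with a calcium dye. Include coated glass to check that the cells are healthy and conduct a smooth, unbroken wave. Ask next door to do the replating and help with imaging, since the cells must be dissociated and reseeded.

- Bond thin, flat gels to coverslips, sterilise them, and soak for several days with medium changes to remove monomer and dopant. Measure conductivity after soaking.
- Coat with fibronectin or Matrigel and run an attachment pilot first, because poor adhesion is the likeliest obstacle.
- Request cells on days 12 to 18 of differentiation, ideally over 85% troponin T positive, and use the same day for every group. Unpurified cells replated after about day 20 can reconnect poorly, giving slow, broken waves that could mask your gel's effect. That limit is approximate, and purified cells often work later.
- Seed about 250,000 per cm² inside a silicone ring to stop them rolling off, then culture for at least 10 days. For more mature cells, leave them longer on the gel.
- Load Cal-520 or Fluo-4 AM at about 5 µM for 30 minutes. Check beforehand whether your gel blocks light or fluoresces, and image from the cell side if it is dark.
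- At 37°C, pace with a point electrode at 1 to 1.5 Hz, faster than spontaneous beating. Record at least 200 frames per second across 5 to 10 mm.

Velocity is distance divided by activation delay, typically 10 to 25 cm/s. Use four gels per group from each of three differentiations, and compare cell coverage, which also changes speed. Without a fast camera, borrow an optical mapping rig.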